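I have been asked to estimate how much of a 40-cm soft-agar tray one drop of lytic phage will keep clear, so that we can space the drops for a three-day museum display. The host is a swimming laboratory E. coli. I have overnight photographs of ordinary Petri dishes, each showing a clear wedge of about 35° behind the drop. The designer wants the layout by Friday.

Those wedges hold uneaten attractant, because the cells that would have consumed it died. That pulls both flanks inward, so on a long run they can rejoin, leaving only a thin infected trail advancing with the front. A Petri dish ends too soon to show this, and extending the 35° angle could greatly overstate the clearing. Before spacing any drops, I will photograph one full-size tray under mineral oil for three days and track the gap at the front. I will base the layout on that measured outline, then test neighboring drops together.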